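Arginine is added to purified proteins to dissolve the droplets that some form once their solubility tag is removed. It works best early, because the droplets become harder to dissolve as they age, probably by rearranging internally.

Golgi-Cox staining outlines neurons over several weeks. Unfixed, thawed brain digests itself in a warm bath, so fewer neurons appear, whereas ice water preserves more. The mechanisms differ, but both materials alter while waiting.

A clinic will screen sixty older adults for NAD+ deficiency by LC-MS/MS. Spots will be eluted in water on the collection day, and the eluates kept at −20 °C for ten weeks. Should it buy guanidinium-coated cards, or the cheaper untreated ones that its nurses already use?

Here too, a mixture left reactive can drift from its original state. The eluate corresponds to the ageing droplet or unfixed slab, but chilling does not rescue it, and the signal grows. NAD+ declines on cards, yet water eluates can gain about 1.5- to 2.7-fold at −20 °C, probably from surviving enzymes. If 12 µM doubled to 24 µM, a deficient patient could pass, so high stored readings cannot exclude deficiency.

The clinic should buy the guanidinium-coated cards, which prevent the rise. If untreated cards are unavoidable, it should add two volumes of acetonitrile, to 67%, before freezing. Either route needs a ten-week stability check, including low-NAD+ donors, with limits of 85–115%.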